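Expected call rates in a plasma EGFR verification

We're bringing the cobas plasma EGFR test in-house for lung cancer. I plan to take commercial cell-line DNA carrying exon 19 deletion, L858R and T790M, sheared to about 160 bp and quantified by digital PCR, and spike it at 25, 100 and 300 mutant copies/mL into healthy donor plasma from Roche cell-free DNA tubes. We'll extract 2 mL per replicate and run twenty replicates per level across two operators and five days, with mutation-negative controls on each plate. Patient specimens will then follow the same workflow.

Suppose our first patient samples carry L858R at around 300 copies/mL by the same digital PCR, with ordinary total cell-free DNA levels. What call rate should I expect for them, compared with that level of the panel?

We can begin by counting molecules. At 300 copies/mL, 2 mL contains 600 mutant copies. Allowing roughly half to be recovered and a quarter of the eluate to enter the relevant reaction, we have about 75 copies, so sampling dropout is negligible.

Does our panel behave like patient material? The test relies on short, amplifiable DNA binding to silica against a modest wild-type background. Native tumour DNA is wrapped around nucleosomes, but proteinase and chaotrope strip those proteins away. It is often slightly shorter than 160 bp and has different ends, but remains long enough for short amplicons. Using the same digital PCR also puts both materials on a similar scale of amplifiable copies. If anything, naked spiked DNA is more vulnerable to plasma nucleases, making the panel slightly pessimistic.

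With an L858R detection limit of roughly 100 copies/mL or better, patient DNA would need to perform at least threefold worse before we saw appreciable misses. These differences are unlikely to be that large, particularly with ordinary background DNA.

We should therefore expect essentially the same call rate as the 300 copies/mL panel: at least about 95%, and probably close to 100%, with the panel most likely giving 20 out of 20.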